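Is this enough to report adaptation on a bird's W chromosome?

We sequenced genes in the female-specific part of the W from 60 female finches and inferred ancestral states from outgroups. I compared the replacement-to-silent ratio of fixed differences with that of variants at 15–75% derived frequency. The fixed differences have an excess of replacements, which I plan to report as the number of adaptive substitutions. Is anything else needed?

Best answer: Recalculate with the unfixed variants above 75% restored. Your genes are completely linked, so sweeps can fix mildly harmful replacements. Nearly fixed variants reveal those passengers, and omitting them tends to exaggerate adaptation.

For both windows, report the counts and a = kA − kS × PA/(PS + 1), with k for fixed differences, P for polymorphisms, A for replacement and S for silent.

To choose between them, split frequencies at 15% and 75%. Within each class, R is PA/(PS + 1), and W averages i × (number of variants in i birds) over all i, including zeros. Bootstrap whole sequences for these quantities:

- D1 = R(low) − R(mid).
- D2 = WA(mid) − WA(high).
- D3 = 2WA(high) − WA(mid) − WS(high) × R(all).

Given your positive estimate, a clearly positive D1 favours the wider window, less certainly if D3 is large. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so retain 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection regardless of D1, and both windows may badly underestimate. This guidance rests on constant-size simulations, so check your population's history.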